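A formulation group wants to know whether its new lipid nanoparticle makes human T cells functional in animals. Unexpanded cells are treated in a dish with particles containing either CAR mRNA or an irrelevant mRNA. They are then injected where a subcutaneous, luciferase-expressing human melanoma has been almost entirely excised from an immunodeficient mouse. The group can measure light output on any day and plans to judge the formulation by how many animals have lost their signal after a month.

Light output tracks surviving tumor, so its logarithm changes at the growth rate minus CAR killing minus background killing. Subtracting same-donor controls isolates the CAR term only while tumor remains. CAR killing fades in about a week, but later background killing can erase roughly 80–100% of remnants, making both arms dark. The primary measure should therefore be the between-arm difference in log signal change from the postoperative baseline, sampled on days 2, 4, 6 and 8. Brief expansion may reduce background killing. These expectations rest on limited glioblastoma evidence, so pilot the timing with your melanoma and cells.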